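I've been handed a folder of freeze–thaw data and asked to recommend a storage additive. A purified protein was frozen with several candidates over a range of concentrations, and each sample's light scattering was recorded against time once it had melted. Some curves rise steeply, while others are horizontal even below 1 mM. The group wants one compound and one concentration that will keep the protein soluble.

What could make a curve horizontal? The protein might have survived, or it might have precipitated during freezing into particles that no longer grow. These curves can't tell me which. Nor can the concentration: submillimolar additive helps some proteins, while others need tens of times more.

I'll therefore request centrifuged samples across the series, extending sugars, polyols and cyclodextrin far beyond where the curves level out. Loss is 1 − A/A₀, with A the supernatant's protein absorbance and A₀ the never-frozen value. I'll recommend whatever reaches zero loss, even if scattering ranks it poorly.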